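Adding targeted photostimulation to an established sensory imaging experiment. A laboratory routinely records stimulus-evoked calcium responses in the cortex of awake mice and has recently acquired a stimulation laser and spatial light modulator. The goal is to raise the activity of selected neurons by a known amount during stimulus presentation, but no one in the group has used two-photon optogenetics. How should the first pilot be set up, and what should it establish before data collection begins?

The first pilot should be a calibration in two or three mice, asking whether about ten neurons can be driven by a chosen amount during the sensory stimulus. A sensible starting point is the lab's usual GCaMP with soma-targeted ChRmine, imaged at 920 nm and stimulated near 1030 nm. ChRmine needs little power but is easily activated by the imaging beam, and a faster opsin such as ChroME is better when spike timing matters.

During the three to four weeks of expression, register the hologram to the imaging coordinates by burning spots in a fluorescent slide, aiming for errors under 2 µm. Measure power beneath the objective and correct for weaker spots towards the edges.

In the mouse, begin with 10 to 15 µm spirals lasting 10 ms, repeated at 20 Hz for half a second. With a low-repetition-rate laser, try roughly 1 to 10 mW per cell, with 15 to 20 repeats per level about ten seconds apart. Choose the lowest reliable power, then set response size with pulse number, which is usually more predictable.

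Next, interleave sensory-only, light-only, combined and blank trials, about 40 of each. The increase that matters is combined minus sensory-only, because both neurons and indicator can respond nonlinearly. In layer 2/3 barrel cortex, cells well driven by the stimulus gain about their full light-only response, while sensory-evoked inhibition leaves untuned and oppositely tuned cells gaining less. Other areas may differ, so classify targets on separate sensory trials and measure the increase in each group. Adjust the dose by group and confirm it on fresh trials. Report it in ΔF/F unless cell-attached recordings are available to convert it to spikes.

Before collecting data, the group should know what fraction of cells respond, whether the increase holds for a whole session, and how responses fall off as the spot moves up to 30 µm sideways and 60 µm axially. An opsin-negative mouse will reveal light artefacts and responses to scanner noise. Also check that activity does not rise when imaging begins, and lower imaging power if it does.

If little responds, check alignment and expression before raising power. A few days in a lab already using the method can save weeks.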